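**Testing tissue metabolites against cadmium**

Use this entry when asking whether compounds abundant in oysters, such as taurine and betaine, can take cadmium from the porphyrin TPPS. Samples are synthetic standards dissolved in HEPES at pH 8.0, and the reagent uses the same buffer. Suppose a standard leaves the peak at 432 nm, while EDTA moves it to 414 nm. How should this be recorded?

1. Check what the sample contains. Proteins can shift the reagent's maximum and may obscure freed dye, which is the reason for trying 0.1% SDS with them. These synthetic standards contain no protein, so plain buffer is appropriate.

2. Check the EDTA tube. Its 414 nm peak shows that the reagent reports cadmium removal.

3. Read the spectrum as usual, because an unchanged 432 nm peak means that the dye kept its metal. Record that the compound does not measurably compete with TPPS for cadmium at the concentration tested.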